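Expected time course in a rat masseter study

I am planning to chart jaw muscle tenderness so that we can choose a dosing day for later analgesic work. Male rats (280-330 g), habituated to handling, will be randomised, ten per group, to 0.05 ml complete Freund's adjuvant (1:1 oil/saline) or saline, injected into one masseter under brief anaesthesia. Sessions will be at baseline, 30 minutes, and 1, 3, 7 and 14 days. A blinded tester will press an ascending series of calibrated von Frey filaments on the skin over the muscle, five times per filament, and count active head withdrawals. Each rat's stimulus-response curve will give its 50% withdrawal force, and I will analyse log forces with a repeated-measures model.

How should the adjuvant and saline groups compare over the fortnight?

If I imagine this study picking the wrong dosing day despite good controls, my first suspect is the skin. The filaments load both skin and muscle, and saline injections cannot show which tissue became sensitive. To mislead me, though, skin sensitivity would have to dominate and follow a different time course. A 0.05 ml injection should stay largely within an adult masseter, and any referred skin sensitivity should broadly track the muscle inflammation driving it. I would call the endpoint mechanical hypersensitivity over the masseter, but I doubt this changes the timing.

My other suspect is the 30-minute session, when residual anaesthesia could raise thresholds and needle injury could lower them. Both groups share these effects, and neither should matter much at the later sessions.

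I therefore expect similar baselines, followed by lower withdrawal forces in the adjuvant group, possibly by 30 minutes and most markedly at days 1 to 3. Recovery should be partial by day 7 and substantial, perhaps complete, by day 14. Saline rats should stay near baseline, apart from a small early dip. I would provisionally dose on day 1, with day 3 as the alternative if its separation is as large and less variable.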